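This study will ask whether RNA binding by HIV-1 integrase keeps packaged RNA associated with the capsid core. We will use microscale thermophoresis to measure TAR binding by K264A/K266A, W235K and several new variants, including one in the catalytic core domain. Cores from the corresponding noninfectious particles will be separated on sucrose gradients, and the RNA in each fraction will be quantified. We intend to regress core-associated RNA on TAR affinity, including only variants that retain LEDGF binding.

A quick reading of a strong regression would credit RNA with an effect that loss of the host protein INI1 could explain just as well. INI1 and TAR depend on overlapping parts of the C-terminal domain. With that domain in isolation, K264A/K266A, R269A/K273A and W235K each lose the two interactions to a similar extent, conceivably through contacts that both ligands share. The LEDGF filter offers no protection, because it would admit W235E, which has almost no INI1 binding. We will therefore classify variants before fitting anything.

Every full-length variant will undergo triplicate INI1 pull-downs at subsaturating input. Each run will contain equal amounts of wild type, W235F and W235E, and will be accepted only if the first two bind and the third fails. The core-domain variant is included, since INI1 binds that domain too. Variants that bind near wild type will proceed to a particle immunoblot for INI1 incorporation.

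For C-terminal variants, we will also compare INI1 and TAR binding by the isolated domain in parallel Alpha proximity assays, normalizing each to wild type. We will use INI1 183–304 in preference to the poorly binding 183–265. The buffer will contain 100 mM NaCl, since 500 mM suppresses TAR binding but spares INI1 binding. These ratios will be reported as properties of the domain, as they will not necessarily hold for genomic RNA within GagPol or particles.

A variant will count as selective for RNA over INI1 only if it loses RNA binding, binds INI1 near wild type and incorporates INI1. Those that lose both interactions will be plotted separately and read as evidence that the mutated region matters.

The test of the RNA hypothesis will rest on selective variants, should any emerge. If there are none, and no independent evidence distinguishes the two losses, we will drop the causal regression and report the gradient results by mutated region.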